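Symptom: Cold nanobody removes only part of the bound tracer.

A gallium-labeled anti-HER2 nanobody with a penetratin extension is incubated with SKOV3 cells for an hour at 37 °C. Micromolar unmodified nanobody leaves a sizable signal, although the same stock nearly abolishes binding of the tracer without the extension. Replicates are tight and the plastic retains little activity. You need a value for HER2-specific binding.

The usual first move is to raise the blocker until the signal plateaus, then accept the displaced portion as a cautious estimate. A plateau cannot show where that tracer had been bound. Unmodified nanobody can also remove some of a penetratin conjugate's receptor-independent binding, making the supposedly cautious value too high.

To fix this, measure how much the blocker removes from cells lacking HER2. Plate SKOV3 and, preferably, its knockout in equal amounts. Test each with and without blocker at the same concentrations, time and temperature, keeping the unextended tracer as a control. Strip with cold acid to distinguish surface from internalized counts, and convert to percent of added activity.

Specific binding = amount displaced on SKOV3 − amount displaced on negative cells.

Propagate the errors of all four measurements. If nothing is displaced on negative cells, plain subtraction is enough. If SKOV3 retains more after blocking, titrate on both lines and label the result approximate.

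The evidence is narrow and the correction unvalidated. The effect is untested at 4 °C, so keep these controls if you chill the assay.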